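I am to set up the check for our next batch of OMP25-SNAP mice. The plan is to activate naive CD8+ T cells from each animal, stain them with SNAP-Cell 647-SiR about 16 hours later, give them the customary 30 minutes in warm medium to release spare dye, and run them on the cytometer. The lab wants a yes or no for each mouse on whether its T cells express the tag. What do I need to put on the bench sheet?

The warm half hour deserves a moment's thought. In these cells at about 40 hours, after one division, essentially everything labels for newly made SNAP protein, but autophagy starts removing the signal within an hour at 37°C. By two hours or more, one subset has lost it and can pass for cells that never made any. If I were estimating synthesis, I would read directly after washing and handle any warm rest as a chase, with and without bafilomycin A.

This job asks much less of the stain. I am labeling the existing pool with 647-SiR at about 16 hours, and I only need to see that the tag is there. Nearly all tagged cells still read positive after a 30-minute washout at that stage. I am drawing no conclusion from how bright one subset is relative to another, so the washout will not change the call for any mouse.

The sheet can therefore follow the ordinary procedure.

1. Activate naive CD8+ T cells from each mouse, together with cells from a known tag-negative animal.
2. At about 16 hours, add 3 µM SNAP-Cell 647-SiR to every culture for 30 minutes at 37°C.
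3. Wash out the dye and leave the cells in fresh medium at 37°C for 30 minutes.
4. Wash once more, add a viability stain that can be separated from the far-red signal, and acquire all samples with the same settings.
5. Gate on live single cells, and set the positive boundary from the tag-negative sample, which has had the same dye and washes.
6. Score a mouse as expressing the tag when the bulk of its cells lie clearly above that boundary.

There is no need for a drug arm or a time course here. I will keep the 30-minute washout and book the cytometer to follow it.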